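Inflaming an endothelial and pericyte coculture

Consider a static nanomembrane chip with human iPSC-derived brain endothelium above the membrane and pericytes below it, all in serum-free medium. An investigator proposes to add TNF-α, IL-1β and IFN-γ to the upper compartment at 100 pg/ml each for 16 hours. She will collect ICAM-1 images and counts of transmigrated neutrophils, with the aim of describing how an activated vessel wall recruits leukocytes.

The figure of 100 pg/ml stands out, because it already causes noticeable cell loss in monocultures of this endothelium. Most of their barriers break at 25 pg/ml, and 10 produces activation with some leakage. Pericytes cannot be relied on for protection, as cocultures leak about as much. The proposed counts could therefore reflect a damaged wall.

Begin with an apical series of 0, 1, 10, 25, 50 and 100 pg/ml each. Inspect live coverage, report unusable chips, and compare lucifer yellow permeability with that of unstimulated cocultures, since appearance can hide a leak. Then confirm activation by ICAM-1 relative to controls from the same run. The natural starting choice for recruitment is 10 pg/ml.

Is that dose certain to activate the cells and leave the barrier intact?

No. Some barriers leak at 10 pg/ml, and the pattern is established in just one line. This is why the series extends down to 1.

At 10 pg/ml, expect about a third as many neutrophils to cross cocultures as monocultures. That reduction is no reason to add cytokine. Work at 10 pg/ml each, and step down if cells are lost or leakage is unacceptable.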